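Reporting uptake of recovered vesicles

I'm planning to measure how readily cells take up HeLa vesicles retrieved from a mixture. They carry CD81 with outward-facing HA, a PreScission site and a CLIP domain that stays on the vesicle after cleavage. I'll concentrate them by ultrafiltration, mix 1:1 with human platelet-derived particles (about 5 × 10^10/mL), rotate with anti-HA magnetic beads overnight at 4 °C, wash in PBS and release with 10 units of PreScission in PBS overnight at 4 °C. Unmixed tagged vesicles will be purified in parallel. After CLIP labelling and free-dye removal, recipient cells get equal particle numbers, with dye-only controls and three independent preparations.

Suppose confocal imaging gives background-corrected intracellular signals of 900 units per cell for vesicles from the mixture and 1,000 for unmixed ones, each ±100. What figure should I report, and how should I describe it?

The signal originates in the CLIP domain on tagged HeLa vesicles. Some vesicles will be lost on the ultrafilter, escape capture or remain on the beads after cleavage. Those released leave HA behind but keep CLIP, so they can still be labelled. Both preparations undergo these steps, and dosing equal particle numbers removes differences in yield from the comparison.

Platelet particles lack HA and should mostly leave in the supernatant and washes. Any that reach the eluate would count towards the dose while carrying no CLIP, lowering the signal without any change in uptake per HeLa vesicle. About 10% carryover could explain the entire observed gap. Concealing a substantial increase in uptake would require much heavier contamination, which is unlikely after both affinity capture and specific protease release.

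At labelling, dye attaches covalently to CLIP, free dye is removed, and the dye-only controls check for residual signal. Vesicles then stay in the medium, attach to cells or enter them, with confocal sectioning largely separating the last two pools. Internalised label may be recycled out or persist after its vesicle is degraded, so the final number represents net accumulation rather than functional cargo delivery. With the same label, cells and timing, these effects should be similar in both arms.

The ratio is 900/1,000, or 0.90. Treating the errors as independent gives an uncertainty of 0.90 × √[(100/900)² + (100/1,000)²], or about 0.13.

The figure to report is about 90% ± 13 percentage points of the uptake signal of identically purified, unmixed vesicles at equal particle dose, with both raw values, n = 3 and a statement of what ±100 represents. A suitable description is that vesicles recovered from the mixture were taken up comparably to unmixed ones, with no difference resolved at this precision. The figure is relative uptake and does not establish a real 10% impairment.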